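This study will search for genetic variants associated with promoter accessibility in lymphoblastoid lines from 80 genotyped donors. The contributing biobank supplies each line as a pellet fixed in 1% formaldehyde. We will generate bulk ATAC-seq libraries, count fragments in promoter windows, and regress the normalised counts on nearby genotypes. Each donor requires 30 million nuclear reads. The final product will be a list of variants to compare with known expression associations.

Formaldehyde fixation inverts the way ATAC-seq signal responds to tagmentation temperature. Going from 37 °C to 55 °C reduces transcription start site (TSS) enrichment in native nuclei, yet multiplies it by roughly 1.5 in fixed nuclei. The conventional setting would therefore leave proportionally more background in our promoter counts and could obscure small genotype effects. We specify 55 °C for 30 minutes.

Because the generality of this behaviour is uncertain, surplus material will first be processed at both settings. We will jointly assess TSS enrichment, mitochondrial fraction and nuclear reads within independently defined peaks, and confirm coverage of our promoter windows. The chosen temperature will then apply to every donor entering the regression.

Hotter tagmentation yields more mitochondrial reads. Minimum depth will be 30 million divided by one minus the measured mitochondrial fraction, or 60 million if that fraction is one half. Those reads will be removed before normalisation.

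We accept slightly reduced enhancer coverage. CTCF sites may benefit, but our power calculations will assume no gain there.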